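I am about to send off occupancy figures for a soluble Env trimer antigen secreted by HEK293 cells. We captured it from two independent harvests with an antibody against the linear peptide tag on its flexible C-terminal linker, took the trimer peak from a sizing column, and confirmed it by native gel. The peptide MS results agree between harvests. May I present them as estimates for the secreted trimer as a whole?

Occupancy figures come from comparing glycosylated and bare peptides in whichever molecules survive purification. They can mislead when the capture antibody needs a particular fold or glycan, because it then selects a subset that may differ even at remote sites. Your antibody binds an exposed linear tag, so that selection is absent, and your sizing step has already removed the smaller species.

Go ahead with the data you have. At each site, divide glycosylated signal by glycosylated plus bare signal, show the variation between harvests, and state how you purified the trimer.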